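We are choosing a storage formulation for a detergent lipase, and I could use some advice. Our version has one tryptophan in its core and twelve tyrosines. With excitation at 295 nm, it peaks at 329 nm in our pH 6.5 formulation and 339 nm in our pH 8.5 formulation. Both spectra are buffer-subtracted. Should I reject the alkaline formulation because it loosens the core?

Keep it until you have measured a tryptophan-free lipase. Tyrosines in some proteins have pKa values of 7-8, so they could ionize between your two conditions. The resulting tyrosinate is excited at 295 nm and fluoresces at 340-345 nm, which could move your peak with the core intact.

1. Substitute phenylalanine for the tryptophan, check folding, and scan this variant in both formulations at your original concentration and settings. This step matters most, since the size of the interference cannot be predicted. If emission is negligible, attribute the shift to the tryptophan's environment.
2. If a band appears, fit a pKa from absorbance at 295 nm versus pH, running free tyrosine alongside. A transition between your formulations supports tyrosinate once contaminants and unfolding are ruled out.
3. In that case, label the core. Wash a tryptophan auxotroph culture, starve it for about 30 minutes, add 7-azatryptophan and induce.
4. Compare the formulations again using 310 nm excitation, with emission near 380 nm, after confirming normal activity and no band from unlabelled lipase.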